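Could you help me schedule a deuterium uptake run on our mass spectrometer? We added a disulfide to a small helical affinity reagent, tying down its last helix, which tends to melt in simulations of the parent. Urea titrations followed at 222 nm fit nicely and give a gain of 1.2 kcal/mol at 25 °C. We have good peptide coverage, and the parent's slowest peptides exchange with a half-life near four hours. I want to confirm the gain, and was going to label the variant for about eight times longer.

Label both proteins on the same schedule, designed to detect a core rate ratio close to one. Your eightfold figure, from exp(ΔΔG/RT), is a likely ceiling.

Ellipticity counts every helix, including one that melts independently. Anchoring that helix can shift the titration, and overlapping transitions can still look like a clean two-state curve. The slowest amides wait for the core to open, which your disulfide may barely affect.

1. Confirm that the last helix is labile by checking for rapid uptake in the parent. Burial alone would not make it part of the core.

2. Concentrate your labeling times between 1 and 12 hours, a quarter of the parent's half-life to three half-lives. Replicate enough to get rates within about 5%, which you need to resolve a 1.3-fold difference. Add points at 32 and 96 hours in case the gain is large.

3. Include labeling times of seconds to minutes for peptides near the disulfide, where larger effects are more likely.

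4. Match pH, temperature and buffer to the titrations as closely as possible, correct for back exchange, and check for self-association. A co-solvent may suppress dimers but can also hide local differences.

5. Check that isotope envelopes move gradually as single populations, consistent with EX2 exchange. Calculate PF = k_intrinsic/k_observed, then ΔΔG = RT ln(PF_variant/PF_parent). For global stability, use only the slowest phase of core peptides common to both proteins. Report other regions separately.

6. If the core gains much less than 1.2 kcal/mol, test for local stabilization by limited proteolysis, or look for sharper amide lines and more helical shifts by NMR.

Evidence for this kind of mismatch is limited, and non-two-state unfolding is its likely but unproven cause. Let your measured core ratio decide, without applying any fixed discount to the titration.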